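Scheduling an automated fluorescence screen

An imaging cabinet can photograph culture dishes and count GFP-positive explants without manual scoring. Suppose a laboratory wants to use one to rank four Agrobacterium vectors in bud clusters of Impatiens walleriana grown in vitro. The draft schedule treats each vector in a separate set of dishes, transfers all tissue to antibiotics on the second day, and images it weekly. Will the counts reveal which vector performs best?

The schedule would probably leave all four vectors tied at zero. Impatiens bud clusters show no GFP after only a day or two of co-culture, and a camera cannot rank expression that is absent. With six or seven days, something like 30% of explants express the marker.

Set the transfer for day six in every treatment. After inoculation, remove the suspension and put the clusters on filter paper dampened with 40 µL of inoculation medium in an agar-free 100 mm dish. Hold them at 24°C without light, checking for desiccation and overgrowth. Then move them to shoot induction medium with 250 mg/L carbenicillin and the appropriate selective agent, and begin imaging.

Is this sure to work? The advantage of six days over two can be relied on in these clusters, and the damp paper is a workable support. The 30% is an approximate guide, however, and no promise for each vector. Seven days performs about equally, with no established gain from waiting longer. Book the screen around a six-day co-culture for all four.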